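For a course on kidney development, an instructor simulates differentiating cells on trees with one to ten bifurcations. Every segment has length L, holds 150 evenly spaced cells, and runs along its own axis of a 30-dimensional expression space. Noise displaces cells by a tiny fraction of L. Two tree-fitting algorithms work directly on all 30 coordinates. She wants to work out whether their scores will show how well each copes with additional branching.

The natural first move is to plot accuracy against bifurcation count and attribute any decline to the algorithm. That reading fails when a generator lets non-adjacent segments approach each other more often in larger trees. Whether this one can follows from its construction.

Take two cells, and let a₁, …, aₘ be the distances travelled along each segment on the route between them. Because each segment has its own perpendicular axis, their separation before noise is

d = √(a₁² + … + aₘ²).

If their segments share no junction, the route crosses at least one complete segment. One term is then L², so d ≥ L at every tree size. Ten bifurcations require 21 segments, which fit within 30 axes. The noise is far too small to close the gap, and no projection intervenes.

The ordinary comparison therefore stands. Run both algorithms on replicates at every size. Score branch recovery by normalized mutual information, and ordering along the longest true path by (concordant − discordant pairs)/(concordant + discordant pairs). Plot both against bifurcation count, and read a decline as difficulty with the larger trees.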